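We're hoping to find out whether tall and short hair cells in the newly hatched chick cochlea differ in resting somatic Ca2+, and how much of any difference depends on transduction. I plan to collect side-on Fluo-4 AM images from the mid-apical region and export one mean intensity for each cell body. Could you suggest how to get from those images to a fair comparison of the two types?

Settle where you measure before comparing the types. Tip-link breakage roughly halves the signal in the lower soma, but the punctate zone under the cuticular plate seems to hold its brightness. Evidence for that is confined to illustrative cells, and trapped dye is the probable explanation. If this zone fills more of a short cell, whole-soma means could differ through shape alone. Make the lower half your starting region.

1. Load both types together with 10 µM Fluo-4 AM for 15 minutes at room temperature, and wash for at least 15 minutes. The lower soma should glow diffusely, with puncta persisting above.
2. Image in 0.5 mM Ca2+ at one gain that leaves every soma unsaturated, even if bundles become faint.
3. Draw bundle-to-base profiles through several cells of each type. Where puncta pass the midpoint, try lowering the top of the box. Nobody can promise that this works, so verify that the reduced box still dims in the next step.
4. Image the loaded cells, apply 5 mM EGTA in Ca2+-free solution for 5 minutes, return them to normal Ca2+ and image again. Give other preparations sham solution changes. Treating before loading would mix any change in uptake into your result.
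5. Subtract background and calculate 1 − after/before for the upper, lower and whole soma. Compare with the sham separately for each type.

The sham-corrected drop is your measure of dependence on transduction. Raw brightness also reflects dye content, so it cannot by itself prove a difference in resting Ca2+. A lower-soma result also leaves apical cytosol unmeasured.

If neither half dims, sort out loading and transduction first. If the halves dim equally in both types, whole-soma means will do. If the lower half dims more in either type, use the lower region for both.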